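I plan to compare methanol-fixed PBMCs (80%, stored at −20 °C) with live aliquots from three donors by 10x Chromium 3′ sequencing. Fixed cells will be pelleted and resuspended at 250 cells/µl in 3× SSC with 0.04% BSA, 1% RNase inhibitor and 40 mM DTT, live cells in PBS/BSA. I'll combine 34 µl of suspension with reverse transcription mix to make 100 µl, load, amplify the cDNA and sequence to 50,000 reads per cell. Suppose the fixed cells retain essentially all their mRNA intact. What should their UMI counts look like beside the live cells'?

Intact mRNA only becomes a UMI count if it is reverse transcribed, so I would look at what goes into the reaction with your cells. The 3× SSC contains 450 mM sodium chloride and 45 mM trisodium citrate. Putting 34 µl into 100 µl leaves about 1× SSC, which adds roughly 200 mM sodium and 15 mM citrate. The gel bead volume dilutes this somewhat further, but not by anything like tenfold.

That is enough to matter. Reverse transcription mixes typically contain only several millimolar magnesium, and citrate binds it well. With citrate in excess, free magnesium would probably fall below a millimolar, impairing both extension and template switching. The extra salt adds to the inhibition. Your live cells bring in salt from PBS too, but only about a quarter as much sodium and no citrate, so the effect will not cancel. The roughly 14 mM DTT carried over concerns me much less, since the enzyme tolerates reducing conditions well.

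SSC is a sensible way to protect RNA during rehydration. The trouble is that such a dilute suspension makes it a third of the reaction. Further PCR or deeper sequencing cannot recover molecules that were never copied.

I would therefore expect the fixed cells to give substantially fewer UMIs and genes per cell than the live ones, with low cDNA yield and possibly failed libraries, despite their intact RNA. To load the same 8,500 cells, resuspend at about 2,500 cells/µl, add 3.4 µl and make up the volume with water in the master mix before adding the cells. That leaves about 0.1× SSC and 1.5 mM citrate. Check cDNA yield and size from one donor at that loading before committing the rest. The counts should then come much closer to those of the live cells.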